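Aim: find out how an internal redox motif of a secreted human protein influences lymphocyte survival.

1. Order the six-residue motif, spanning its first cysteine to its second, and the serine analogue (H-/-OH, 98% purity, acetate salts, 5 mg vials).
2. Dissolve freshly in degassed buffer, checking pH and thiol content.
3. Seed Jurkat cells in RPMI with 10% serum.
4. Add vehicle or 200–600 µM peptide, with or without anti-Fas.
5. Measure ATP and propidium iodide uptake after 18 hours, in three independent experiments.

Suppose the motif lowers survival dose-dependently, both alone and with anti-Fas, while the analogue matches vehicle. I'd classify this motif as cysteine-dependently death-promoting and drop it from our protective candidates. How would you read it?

Agreement between ATP and propidium iodide would make real cell death likely, since interference with the ATP assay would not also make membranes permeable. Counterion toxicity and acidity are weak explanations because both peptides are acetate salts and pH is checked. An impurity remains possible at these doses, but 98% purity makes it a secondary concern.

The harder question is whether the peptide represents the motif. Within the protein, the first cysteine has its nitrogen in an amide bond. Starting the peptide at that residue and leaving it uncapped creates a free amine beside the thiol. This aminothiol can chelate metals, trap aldehydes as thiazolidines and ionise more readily, which can speed oxidation. The ordered molecule therefore has chemistry that the internal sequence lacks.

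The serine analogue cannot expose this, because removing the sulfur abolishes both the native redox activity and the artificial terminal reactivity. Either would give a dose-dependent effect with an inactive analogue. Killing with and without anti-Fas is equally compatible with general chemical stress.

The doses also supply 0.4 to 1.2 mM thiol to aerated medium, where oxidation can generate hydrogen peroxide. Standard RPMI lacks pyruvate to scavenge it, and serum may offer only partial protection. Degassing and checking the stock establish what enters the well, but say little about the following 18 hours. A motif that protects cells within its protein could thus kill them in this form.

The result would show with fair confidence that this free hexapeptide has cysteine-dependent toxicity, but dropping the motif carries a substantial risk of discarding a useful candidate. Keep it unclassified and make two changes. Repeat with an N-acetylated, C-amidated pair alongside the original, and test each with and without catalase. Loss of killing after capping would implicate the artificial ends, while catalase rescue would implicate peroxide.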